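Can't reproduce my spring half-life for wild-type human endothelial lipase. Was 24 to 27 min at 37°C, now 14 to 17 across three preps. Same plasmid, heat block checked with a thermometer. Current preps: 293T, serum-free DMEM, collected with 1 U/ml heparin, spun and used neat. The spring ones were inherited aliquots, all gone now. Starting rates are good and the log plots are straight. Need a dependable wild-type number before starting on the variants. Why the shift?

My best bet is the heparin. Although it stabilises lipoprotein lipase, 1 U/ml can speed the inactivation of soluble EL at 37°C enough to explain your shift, and neat medium carries the full dose. Three consistent preps with straight log plots suggest that 14 to 17 minutes is right for your conditions. I'd consider these differences, in order:

1. The old preps may have contained less heparin. That's unconfirmed, so check the maker's notebook. Then harvest without heparin, accepting a lower yield, split the prep and add 1 U/ml to half. About 25 minutes without and 15 with would give you a likely explanation.
2. They may have contained serum or albumin, which can stabilise lipases. Compare one prep neat, with 0.1% fatty-acid-free BSA and with 10% serum, each against its own blank.
3. The pH may differ, because DMEM turns alkaline outside the incubator. Measure it after a mock incubation, and add a condition with 25 mM HEPES at pH 7.4.
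4. The spring samples may have warmed more slowly, if you used larger volumes or different tubes. Use small, identical volumes in thin-walled tubes.

If none of these shifts it, compare fresh with frozen and thawed material, then let the spring number go, since you can't retest those aliquots.

For the variants, fix the medium, heparin, pH and collection time, and establish wild type from three independent preps. If heparin is responsible, omit it, or harvest with 0.1 U/ml and dilute, checking the half-life against heparin-free material. Make fresh wild type alongside every variant batch and report half-lives relative to it. A large pool frozen in single-use aliquots will reveal any later drift.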